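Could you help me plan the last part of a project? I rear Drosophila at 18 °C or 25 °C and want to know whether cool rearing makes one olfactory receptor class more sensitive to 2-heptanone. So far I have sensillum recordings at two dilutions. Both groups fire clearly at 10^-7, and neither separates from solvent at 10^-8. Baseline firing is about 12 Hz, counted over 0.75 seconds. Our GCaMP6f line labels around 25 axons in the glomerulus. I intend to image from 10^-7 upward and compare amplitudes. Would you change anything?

I would image weaker dilutions and complete your spike curves. Starting at 10^-7 assumes that the terminals show nothing wherever the electrode shows nothing. Yet each imaging trial combines 25 neurons, and across several flies that can reveal an increment your averaged recordings cannot resolve.

1. Read your 10^-8 result as a bound on the response. Pick a plausible rate increase, Δr, using its confidence interval and the fuller dose-response curve.
2. Calculate the trial-to-trial standard deviation of your firing rates. If firing is roughly Poisson, σ = √(12/0.75) = 4 Hz.
3. Estimate d′ = Δr√N/σ for your N = 25 axons. Should Δr be 2 Hz, you would have 2.5, against 0.5 for a lone neuron. Correlations and microscope noise will bring that down.
4. Since 10^-7 clearly drives firing, plan for a small terminal response at 10^-8. Add 10^-9 and 10^-10 to find where it vanishes. The evidence for this benefit is thin, and nominal dilutions transfer poorly between rigs, so I can't promise a particular shift.
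5. Outline the labeled terminals as a single region, repeat each stimulus, and average ΔF/F within each fly before comparing groups.
6. Verify that the weak response stands above interleaved solvent trials and strengthens with concentration. Projection neuron responses would be useful confirmation that it is real.
7. Set the imaging curves beside spike dose-response curves for both rearing groups, tested at the same temperature with matched odor delivery.

That last step matters most for your conclusion. Cool development can enlarge terminal calcium responses, probably through more and larger synapses, with no detectable change in firing or transduction. Brighter terminals alone therefore would not show greater receptor sensitivity, and equal signals would not exclude it. If both curves shift toward weaker odor, you have a good case. If only calcium shifts, look first at synapse number, presynaptic inhibition and calcium regulation in the terminals.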